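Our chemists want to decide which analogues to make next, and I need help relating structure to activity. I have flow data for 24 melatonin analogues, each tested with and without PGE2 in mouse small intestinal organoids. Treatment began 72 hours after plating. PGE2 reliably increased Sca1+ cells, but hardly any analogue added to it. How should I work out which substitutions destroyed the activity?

Enhancement in this assay can depend on YAP activity that arises after plating and fades at around 72 hours. Your analogues arrived as it faded, when even melatonin can fail although PGE2 still works. You cannot yet blame any substitution.

Rerun the series with analogues on Day 1, PGE2 on Day 2 and flow on Day 3. Include age-matched controls and 500 µM melatonin. Relate structure to (combination − PGE2) − (analogue − vehicle). The timing requirement is established only for the parent, so also compare early and late starts for several analogues, using equal exposures.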